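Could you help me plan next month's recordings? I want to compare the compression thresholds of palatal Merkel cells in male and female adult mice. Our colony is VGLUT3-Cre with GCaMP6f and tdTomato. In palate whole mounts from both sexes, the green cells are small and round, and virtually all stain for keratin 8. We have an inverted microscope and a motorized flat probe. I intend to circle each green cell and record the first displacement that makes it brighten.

Settling the identity of the green cells matters most, and your staining has done it. Attribution goes wrong when a driver also labels other epithelial cells, as Atoh1-CreERT2 can in the adult mouth, because those cells have compression responses of their own. Your label coincides with the Merkel marker keratin 8 in both groups, so go ahead and read the circled cells as Merkel cells.

1. Digest the palate in dispase for 1–1.5 hours at room temperature. Peel away the epithelium and keep the flat region behind the rugae.

2. Lay it basal side down on a coverslip and cover it with 1.5–2% low-melting agarose. Keep the layer about a millimeter thick in both groups, since thickness affects how much compression reaches the cells.

3. Press for about one second every 45–90 seconds, going deeper in equal steps. Expect most thresholds to lie around a few hundred micrometers.

4. Register each movie, remove defocused frames, and subtract background.

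5. Circle single cell bodies about 9–12 µm across. Leave out irregular patches, cells that never return to baseline, and any nerve fragments, since this driver also labels some sensory neurons.

6. Calculate (F − F0)/F0, using fluorescence before the press as F0. Choose one response criterion in advance, and take the smallest displacement that meets it as the cell's threshold.

7. Finish with 75 mM KCl, which should activate nearly all Merkel cells. Use tdTomato to count the silent ones, after checking for bleed-through into green.

8. Summarize thresholds and the responding fraction for each mouse, then compare the sexes with mice as replicates.

Only around a fifth of the cells may respond to compression even in healthy tissue, so record enough fields to obtain several thresholds per animal.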